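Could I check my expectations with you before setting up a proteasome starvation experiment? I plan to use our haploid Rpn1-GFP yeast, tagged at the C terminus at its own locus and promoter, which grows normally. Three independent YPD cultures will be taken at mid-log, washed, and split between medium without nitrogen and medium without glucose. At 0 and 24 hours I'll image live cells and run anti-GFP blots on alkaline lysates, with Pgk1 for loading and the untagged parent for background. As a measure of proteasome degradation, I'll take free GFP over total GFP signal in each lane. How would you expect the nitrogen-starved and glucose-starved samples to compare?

Let me start with what the GFP is following. If the bulky tag kept Rpn1 out of proteasomes, you would be watching loose subunits. But Rpn1 is essential, the fusion is your haploid's only copy, and growth is normal, so it must be assembling and working. Native expression should leave little surplus, so I'm comfortable reading the signal as proteasomes.

GFP resists vacuolar proteases while Rpn1 is digested, so free GFP records vacuolar delivery. Nitrogen withdrawal inactivates TORC1 and drives autophagy of proteasomes. Abrupt glucose withdrawal supports much less autophagy, and proteasomes instead leave the nucleus for cytoplasmic storage granules, where they are largely spared.

At time zero, then, both should show mainly nuclear fluorescence and almost entirely full-length fusion. By 24 hours, I'd expect the nitrogen-starved cells to have fluorescent vacuoles and a strong band near 25 kDa, and the glucose-starved cells to have bright cytoplasmic foci and mostly intact Rpn1-GFP. The free GFP fraction should be clearly higher without nitrogen, staying close to baseline without glucose.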